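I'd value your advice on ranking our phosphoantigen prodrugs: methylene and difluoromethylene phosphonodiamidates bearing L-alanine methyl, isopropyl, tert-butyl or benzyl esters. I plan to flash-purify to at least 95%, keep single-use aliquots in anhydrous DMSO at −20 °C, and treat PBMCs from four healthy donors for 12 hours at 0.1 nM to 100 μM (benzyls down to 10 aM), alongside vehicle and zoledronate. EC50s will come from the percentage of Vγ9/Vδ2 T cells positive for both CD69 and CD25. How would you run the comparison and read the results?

Differential breakdown in storage could distort your ranking, but a tenfold potency gap would require losing about 90% of one compound. Phosphonodiamidates kept cold in anhydrous DMSO as single-use aliquots have little exposure to the water, acid or esterases that cleave them, so that is unlikely. Cleavage during the assay is largely part of the prodrug behaviour you want to compare.

The bottom of your benzyl series needs more care. At 10 aM, a 200 μl well contains only about 1,200 molecules, far fewer than its cells. That is a useful baseline, but strong activation there would suggest carryover from concentrated solutions. Change tips at every dilution, place vehicle wells beside the lowest doses, and confirm any femtomolar EC50 with an independently prepared series.

I would run the comparison as planned, with all eight compounds tested on each donor, matched DMSO and one serum lot. Gate live CD3-positive Vγ9/Vδ2 cells, allowing for receptor downregulation, and exclude toxic top doses. Fit each donor separately, compare paired log EC50s, and report maximal activation too. Extend any curve already active at 0.1 nM, and treat gaps of roughly two- to threefold as ties unless they are consistent across donors.

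I expect benzyl esters to be most potent and tert-butyl esters weakest, reflecting uptake and ease of ester cleavage, with methyl and isopropyl between them. Difluoromethylene may improve potency by better mimicking phosphate acidity, which you should judge within matched ester pairs. You can read the ranking as real structure-dependent cellular potency, combining delivery, unmasking and target engagement.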